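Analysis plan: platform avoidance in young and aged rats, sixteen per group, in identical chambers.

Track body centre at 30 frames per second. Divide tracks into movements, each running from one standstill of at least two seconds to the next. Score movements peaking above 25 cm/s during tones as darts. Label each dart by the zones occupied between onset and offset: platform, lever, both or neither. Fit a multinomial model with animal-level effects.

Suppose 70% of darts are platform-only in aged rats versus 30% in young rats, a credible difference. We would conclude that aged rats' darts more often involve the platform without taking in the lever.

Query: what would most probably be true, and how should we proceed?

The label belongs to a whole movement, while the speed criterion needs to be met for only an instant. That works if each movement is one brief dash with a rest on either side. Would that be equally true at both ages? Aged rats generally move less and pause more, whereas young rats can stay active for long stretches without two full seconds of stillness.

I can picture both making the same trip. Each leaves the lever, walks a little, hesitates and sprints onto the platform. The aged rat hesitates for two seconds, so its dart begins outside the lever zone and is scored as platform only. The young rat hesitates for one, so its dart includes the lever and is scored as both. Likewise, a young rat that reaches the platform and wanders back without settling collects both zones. Would any of those labels be wrong for the claim being made, though? A rat that stands still on open floor and then runs to the platform has made a movement that leaves out the lever. One that carries on back to the lever has included it. The conclusion says only that the first kind makes up more of the aged rats' darts. Pausing habits might help explain that, but nothing given shows that they do, and the description would still hold.

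What would undermine it is a label that left out part of the movement. Here onset and offset are standstills of at least two seconds, and 25 cm/s only decides which movements qualify. A rat that eases away from the lever, sprints and slows onto the platform has its whole route counted and is scored as both. Origins and destinations are already included, so extra track on either side would mostly add a stationary rat.

Most probably, then, aged rats' darts really do more often involve the platform without the lever. I would go ahead as planned, with a routine look at a few tracks against the video. Fit the multinomial model, report each age group's predicted probabilities for the four categories with their intervals, and state the conclusion alongside the definition of a dart.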